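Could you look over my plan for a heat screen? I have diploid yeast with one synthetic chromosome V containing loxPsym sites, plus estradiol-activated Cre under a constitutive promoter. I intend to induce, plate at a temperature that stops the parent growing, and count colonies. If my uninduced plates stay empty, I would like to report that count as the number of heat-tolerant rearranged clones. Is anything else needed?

Genotype a sample before reporting that number. In haploid synthetic XII yeast with daughter-specific Cre, 8% ethanol selection yields many colonies without detectable rearrangements, despite empty uninduced plates. Whether your diploid, promoter and heat stress behave likewise is unsettled, but if they do, your count will be inflated.

Retest about 20 random survivors at the screening temperature beside the parent, and compare their PCR products across loxPsym sites. If tolerance vanishes, tighten the selection. If nearly all are altered and tolerant, carry on and confirm the clones you keep.

If many resemble the parent, sequence several of those at random. Hidden rearrangements call for a better PCR panel. Clean genomes call for genotyping every candidate, or first trying simultaneous selection for heat tolerance and a marker that Cre heritably switches on, followed by genotyping the keepers.

Estimate the rearranged fraction as p + (1 − p)q, where p is the PCR-changed fraction and q is the rearranged fraction of sequenced negatives. Report it with counts and uncertainty, and list untested colonies as candidates.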